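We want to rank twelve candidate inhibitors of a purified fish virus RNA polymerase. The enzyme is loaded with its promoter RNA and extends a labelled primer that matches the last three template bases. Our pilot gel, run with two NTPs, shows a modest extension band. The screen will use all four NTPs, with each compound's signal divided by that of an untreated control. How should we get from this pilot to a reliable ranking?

Most people would first strengthen the band by adding another matching base. Working through how the band forms suggests otherwise.

Extension requires a properly seated primer. Let j be the template position, counted from the 3′ end, held in the incoming nucleotide site (+1), and let k be the overlap. If the protein grips the template and buries base j + 1, a primer with k > j seats poorly. It may still extend while the NTP matching base j is absent. Once supplied, that NTP probably outcompetes it. Unprimed RNA need not appear instead, so the untreated signal, your denominator, can fall to background.

It follows that you should start with k = j, taking j from a pre-initiation structure. Lacking one, compare otherwise identical primers with two and three matches. Run each without the NTP matching +1, where extension remains possible, then with it, then with all four. Shorten the overlap if product vanishes.

This reasoning rests on structures and qualitative gels for one enzyme, so confirm a clear untreated signal in the full mix before ranking anything.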